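Early progress overstates success whenever further steps can fail or lag. B cells exposed to the cytokine IL-13 may phosphorylate the signalling protein STAT6 strongly yet barely respond next day, because a shortened receptor permits the first event and suppresses later ones.

In heated fermentation broth, canadine is consumed long before its product, berberine, finishes accumulating, probably because partly oxidised forms build up. Both early readings are accurate, but neither measures the outcome.

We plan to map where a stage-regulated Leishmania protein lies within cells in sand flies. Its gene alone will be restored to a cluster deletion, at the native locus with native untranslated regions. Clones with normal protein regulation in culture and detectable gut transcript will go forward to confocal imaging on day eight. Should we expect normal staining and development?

Clones are being chosen on preliminary evidence. Gut transcript corresponds to phosphorylation or canadine consumption, and gut protein to the outcome still owed. Expecting normal staining is therefore optimistic. Such add-backs can meet both criteria yet show neither detectable protein nor rescue in flies, although how often and why are unknown. A blank image of stalled cells could then be misread as showing that the gene cannot support development.

Image gut-derived wild type and an intact whole-locus add-back alongside, with deletion cells defining background. Compare morphologically matched stages, including an earlier day. Accept the single-gene line only if its protein matches the rescuing control. If protein is missing, draw no conclusion about sufficiency, because its absence may have either produced the arrest or followed it.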